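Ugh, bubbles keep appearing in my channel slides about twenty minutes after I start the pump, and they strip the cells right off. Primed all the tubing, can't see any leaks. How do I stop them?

Most likely gas is coming out of solution as cool medium warms, which fits the delay and wouldn't be prevented by priming. Put the medium in the incubator overnight in a vented flask, along with the tubing and spare slides, since the plastic releases gas too. Keep everything at 37°C during the run.

If that doesn't cure it, run a cell-free slide and watch where the first bubbles appear:

- If they grow on the channel walls, the medium is still warming on arrival. Shorten or insulate exposed tubing and keep the reservoir as warm as the slide.
- If they stream from a connector, it's drawing in air, which can happen without any liquid escaping. Reseat or replace it, and push medium through the slide rather than pulling.
- If they come from the reservoir, top it up and keep the intake submerged, well away from the return.

When connecting the slide, clamp the tubing, fill the ports until they bulge and join liquid to liquid. Tap the fittings during priming too, because hidden pockets can break loose later.

As a fallback, fit a bubble trap just before the slide and raise the outlet reservoir about 20 cm for gentle back pressure. Get a clear hour at your working flow rate before risking more cells.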